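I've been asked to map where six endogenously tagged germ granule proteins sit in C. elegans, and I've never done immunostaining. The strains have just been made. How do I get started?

Start by checking which tag you have. If it is fluorescent, image live worms first, since you may not need staining and fixation can distort granules. Mount young adults in M9 with 1 mM levamisole on 2% agarose pads and use a confocal at 60x or 100x.

For epitope tags, use freeze-cracking with methanol. Cut open about 20 young adults in a small drop of egg buffer on a polylysine slide to release gonads and embryos. Add a coverslip, freeze on a metal block on dry ice for ten minutes, then flick the coverslip off. Fix at minus 20°C in methanol for 15 minutes and acetone for 10. Block for 30 minutes in PBS with 0.1% Tween and 1% BSA, then add anti-tag antibody overnight at 4°C, starting around 1:500. Wash three times, add fluorescent secondary for two hours, wash again and mount with DAPI.

Practise on wild-type worms with anti-PGL-1, which gives obvious perinuclear granules and later serves as your reference marker. Always include untagged worms, and compare the same stage, such as pachytene.

If a strain is blank or morphology is poor, try 2% PFA for ten minutes before methanol, and confirm expression by western blot. Ring-shaped staining can mean poor antibody penetration. Check that each strain is fertile at 25°C too, as tags can disrupt these proteins. Resolving neighbouring subcompartments may need Airyscan or similar.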